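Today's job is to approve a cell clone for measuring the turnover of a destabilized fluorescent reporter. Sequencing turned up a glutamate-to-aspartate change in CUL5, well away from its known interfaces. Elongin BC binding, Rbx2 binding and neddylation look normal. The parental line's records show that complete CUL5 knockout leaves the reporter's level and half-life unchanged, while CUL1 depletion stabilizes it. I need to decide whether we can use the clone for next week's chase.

My first question is whether this scaffold has any part in removing the protein we measure. When a cullin does control a substrate, normal assembly is not enough to clear a variant. Even a conservative change may loosen the adaptor's grip on that substrate, although the evidence for this is narrow. In that situation I would measure adaptor–substrate binding with the variant present and check whether depleting the ligase still raises the substrate.

Here the parental records settle the matter. The reporter disappears at the same rate without any CUL5, and its turnover depends on CUL1. There is no CUL5-dependent recruitment step for this substitution to weaken. Depleting CUL5 in the clone would also teach me nothing, because wild-type cells do not respond either.

I will approve the clone and run our standard chase. That means adding cycloheximide, collecting a time course, subtracting background and fitting the decay, with the parent alongside as usual. I will log the variant as irrelevant to this reporter, without making a claim about actual CUL5 substrates.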